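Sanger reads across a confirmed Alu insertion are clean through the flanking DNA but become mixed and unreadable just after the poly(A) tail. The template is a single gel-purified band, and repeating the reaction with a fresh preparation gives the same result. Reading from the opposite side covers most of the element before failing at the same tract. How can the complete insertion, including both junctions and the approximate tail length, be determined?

Combine the two reads you already have, because they may contain everything except the exact tail length. The mixed signal is polymerase slippage in the poly(A) tract during PCR and sequencing. It creates molecules differing by a few bases, which gel purification cannot separate.

Align both reads to the empty reference site. The read entering the Alu's 5' end should give that junction and the body, while the other gives the 3' flank, junction and start of the tail, read as poly(T). Look for the same target site duplication at both ends. If the 5' junction is lost in the poor first 30 to 50 bases, move the primer about 100 bp back, and fill any gap with an outward-facing internal Alu primer on the purified product. An anchored primer of about 20 Ts ending in A, C or G can also restart a read beyond the tail.

For tail length, size the product by capillary fragment analysis with a fluorescent primer, then subtract the known flanks and Alu body, counting both copies of the duplication. Report the main stutter peak as an estimate within a few bases.

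If gaps remain, clone the product and sequence five to eight colonies, taking the median tail length. Nanopore amplicon sequencing will also span everything, though it measures long homopolymers poorly.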